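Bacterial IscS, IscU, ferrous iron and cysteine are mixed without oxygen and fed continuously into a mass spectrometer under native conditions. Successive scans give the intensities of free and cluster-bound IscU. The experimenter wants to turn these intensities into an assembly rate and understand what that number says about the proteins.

Each scan samples chemistry occurring in the spray solution. If signal tracks abundance, the cluster-bound fraction initially rises with slope v/[total IscU], where v is the assembly rate in that solution. Write v = b × v(Tris/NaCl), with b representing the buffer's effect. Spectra alone cannot separate these factors. Customary ammonium acetate inhibits assembly and makes b small, so use 200 mM ammonium formate, pH 8.0. Because b remains below one, first estimate it from matched anaerobic reactions at 456 nm: b = initial slope in formate/initial slope in Tris/NaCl. Interpret the MS rates only as comparisons within formate.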